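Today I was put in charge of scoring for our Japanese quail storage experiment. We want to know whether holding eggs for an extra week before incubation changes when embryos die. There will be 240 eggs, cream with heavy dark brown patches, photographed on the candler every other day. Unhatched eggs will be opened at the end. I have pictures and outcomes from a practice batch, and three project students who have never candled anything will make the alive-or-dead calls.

The standard thing would be to have them tick "vessels" for alive and "blood ring" for dead, but those patches can mask both. Every living embryo with concealed vessels would become a death in my table, and my mortality curve would partly measure shell pattern.

I need something that survives a murky picture. The best candidate is the line between the air cell and the contents, which is crisp in a living egg and goes soft as things decompose. That will be the main question on the form.

I will get both ends photographed and pull reference pictures for each age from practice eggs of known status. My instruction will read: "Look at the bright pocket at the blunt end. A sharp, smooth outline is ALIVE. A blurred outline or indistinct cavity is NOT ALIVE. A bad picture is UNREADABLE. Do not count missing vessels against an egg." For close calls they can consult the pointed end, where a definite shadow edge and even darkness argue for life. I will leave shadow size off the form, because broken-down yolk also throws a broad shadow.

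When can I start trusting the outline? The cue comes from ibis, which develop more slowly, so I cannot borrow their dates. I will find when it sharpens in quail that hatched and treat earlier blur as undecided. Infertile eggs would inflate my deaths as well, so I will separate those that never showed an expanding, well-edged shadow.

Support is thin, with one species, one facility, and no test of the outline alone. The students will therefore score unused practice images blind. For each, I want the share of living embryos called alive and the share of dead ones called dead, plus kappa between students. I will also regress true status on the candidate features with a logistic model accounting for scorer and repeated pictures of each egg. That will show whether vessels add anything in quail.

No egg leaves the incubator early until our experienced technician has recandled it for arrested growth, a shifting shadow, and fluid moving into the air-cell area on a gentle tilt.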